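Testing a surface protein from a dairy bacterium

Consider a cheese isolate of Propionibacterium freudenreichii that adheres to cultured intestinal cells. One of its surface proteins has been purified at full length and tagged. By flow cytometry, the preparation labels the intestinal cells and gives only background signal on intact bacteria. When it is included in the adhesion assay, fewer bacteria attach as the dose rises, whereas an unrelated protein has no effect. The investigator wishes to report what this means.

Adhesion counts reflect attachment blocked by an added protein together with any attachment it creates. A protein creates attachment by bridging when it binds both bacteria and host cells, and it must then be truncated to serve as a competitor. This preparation does not label bacteria, so the ordinary interpretation stands. Divide bacteria per cell by the unrelated-protein value to obtain R, and report 100 × (1 − R) as percent inhibition. The protein blocks sites used for attachment. Because paralogs may share them, confirm its role genetically where feasible.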